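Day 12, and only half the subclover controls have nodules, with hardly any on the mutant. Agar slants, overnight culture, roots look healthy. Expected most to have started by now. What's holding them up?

My best bet is the tube conditions, since subclover controls should mostly have nodules by day 12. Ethylene and light on the roots both inhibit nodulation, so loosen caps, remove sealing film and wrap the root zone in foil.

Next, check that the medium has no added nitrate or ammonium and is near pH 6.5, and that the roots touch moist agar. Also confirm that your strain suits subclover, as clover isolates vary.

Look at a few control roots under the microscope. Curled hairs and primordia suggest a delay, whereas no curling points to the inoculum or nitrogen. In that case, reinoculate with a proven strain such as WSM1325, on fresh slants if necessary.

Rescore at day 21 before judging the mutant, and switch to pouches or vermiculite if the controls remain patchy.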